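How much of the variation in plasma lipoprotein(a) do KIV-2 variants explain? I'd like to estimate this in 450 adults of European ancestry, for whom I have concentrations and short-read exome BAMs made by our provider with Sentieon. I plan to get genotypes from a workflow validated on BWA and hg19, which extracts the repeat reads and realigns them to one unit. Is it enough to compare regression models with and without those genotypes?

The model comparison is reasonable, but the genotypes need attention first, because missed and false calls will distort the variance explained. Extracting straight from Sentieon exome BAMs lowers accuracy in a BWA-based KIV-2 workflow. Reads that the first alignment placed outside your interval never reach the realignment. Remapping can win back about 20 percentage points of F1, a joint measure of precision and recall. Whether the aligner itself or some reference, option or filter makes the difference is open, so reproduce the whole validated pipeline.

Convert each complete BAM back to paired reads, and align them to all of hg19 with the validated BWA version and options. Next, count LPA reads with the workflow's B-subtype motif, and set a cutoff at the mean plus 2 standard deviations of known noncarriers. This marker occasionally misclassifies people. Extract within the strict repeat boundaries, excluding the flanking kringles. Keep the whole repeat above the cutoff, and drop the B unit's first exon below it. Realign to one unit, call variants, and fit your models to those calls.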